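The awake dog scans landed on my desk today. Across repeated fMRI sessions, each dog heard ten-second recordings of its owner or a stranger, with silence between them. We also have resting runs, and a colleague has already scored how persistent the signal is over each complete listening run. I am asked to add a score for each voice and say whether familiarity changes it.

Those recordings last only ten seconds, so I must join onset-aligned segments for each voice. That generally lifts the Hurst exponent towards segmented rest, making my colleague's whole-run scores a misleading baseline. I will build an equally long reference from shuffled ten-second pieces of rest, then run quadratic detrended fluctuation analysis on all three series, fitting the same straight, small-scale stretch of their log-log plots. Owner, stranger and rest get compared within each region, where differences can survive. I cannot assume the lift occurs in dogs, so I will check it against the intact runs.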